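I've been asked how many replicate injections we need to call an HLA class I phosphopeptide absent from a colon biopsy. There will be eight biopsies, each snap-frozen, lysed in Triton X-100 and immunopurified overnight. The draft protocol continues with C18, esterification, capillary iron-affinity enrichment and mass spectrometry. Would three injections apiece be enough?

Every repeat would inherit the same impurities from the same extract. If those depress the measurement, the repeats will agree and all be low. Protease digests of blood plasma can agree like this while small solutes restrain cleavage in every one.

For me, the corresponding impurities are detergents and polymers that come through C18 and probably suppress ionization. Hydrophilic peptides can also be lost there. Three blanks could give me confidence in a false absence.

Cleanup has to be settled before replication. I'll pilot a hydrophilic interaction (HILIC) tip against C18 on a split eluate with phosphopeptide standards, since the supporting evidence is slight. HILIC loading needs 90% acetonitrile with 20 mM ammonium formate, pH 3, and elution needs 50% acetonitrile/0.2% acetic acid. I'll add 100 U/mL Benzonase and 2 mM MgCl₂ at lysis against DNA clogs, and schedule two esterifications of only 15 minutes. Then I'll choose the injection count from how reliably low-level standards appear.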